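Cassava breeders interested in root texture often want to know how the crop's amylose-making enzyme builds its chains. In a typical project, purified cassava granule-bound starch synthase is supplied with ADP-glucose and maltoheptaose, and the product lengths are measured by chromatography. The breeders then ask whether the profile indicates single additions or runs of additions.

One acceptor cannot settle this, because its products may behave differently. The barley counterpart looks distributive on short chains, accumulates seven-residue chains, and appears processive from about eight, with roughly tripled activity. Cassava's threshold, if any, needs checking.

Measure relative rates, k, across lengths at one subsaturating molarity. Run maltotriose alongside an acceptor beyond any jump, initially eight residues or longer. At equal glucose incorporation, compare both with distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Surplus long products suggest processivity if the multiply extended fraction stays positive when extrapolated to zero conversion.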